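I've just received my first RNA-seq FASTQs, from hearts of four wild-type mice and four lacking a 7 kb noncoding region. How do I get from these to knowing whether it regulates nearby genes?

Run a genome-wide differential expression analysis, then examine genes within about 1 Mb of the deletion.

- Check reads with FastQC, align to GRCm39 with STAR, and count with featureCounts using matching GENCODE annotation and the correct strandedness. Alternatively, nf-core/rnaseq automates this stage.

- Confirm genotypes in IGV if the region is transcribed, and use PCA to spot outliers and sex or batch effects.

- Give DESeq2 raw counts, including sex or batch where relevant. Plot local fold changes against position, marking adjusted p-values below 0.05.

- Compare coverage between genotypes through both flanking genes, by strand if your libraries allow. Deleting termination signals can let surviving promoters transcribe into neighbors, even divergent ones, mimicking regulation. Look for mutant-only signal running from the deletion into a changed gene.

Without such readthrough, changed neighbors suggest local regulation, but four per group can miss modest effects, so check confidence intervals before concluding there are none. Confirm hits by qPCR in independent littermates. To establish cis action, test allele-specific expression in heterozygous hybrids against wild-type hybrids.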